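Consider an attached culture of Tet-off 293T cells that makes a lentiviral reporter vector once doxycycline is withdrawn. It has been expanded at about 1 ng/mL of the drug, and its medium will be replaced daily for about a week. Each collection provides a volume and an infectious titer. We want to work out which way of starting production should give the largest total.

Most people would first rinse the cells. Yet draining to a residual volume r and adding volume V already multiplies the drug concentration by r/(r + V). At one-fiftieth per exchange, 1 ng/mL becomes 0.02 and then 0.0004, neglecting cellular stores.

Total yield is Σ(titer × volume), whose later terms require a lasting cell layer. Rinsing thus removes little additional drug while probably weakening that layer, and totals tend to be smaller and more erratic. Therefore, just drain and refill with doxycycline-free medium. Evidence for the gain is limited, so measure it in replicate vessels if its size matters.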